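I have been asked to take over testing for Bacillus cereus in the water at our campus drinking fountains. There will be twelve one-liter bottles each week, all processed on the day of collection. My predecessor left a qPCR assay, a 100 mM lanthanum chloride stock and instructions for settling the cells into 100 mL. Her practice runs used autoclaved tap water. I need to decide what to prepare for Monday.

Lanthanum that collects bacteria well from autoclaved tap water may not concentrate them at all from untreated samples of the same supply. Her practice runs therefore cannot vouch for my fountain bottles.

My first instinct would be to correct the pH, but moving it between 7 and 9 does not restore capture. Bicarbonate helps, probably by supplying alkalinity, although that is unproven. I will dissolve 1.68 g of sodium bicarbonate per bottle for 20 mM, and only then add 2 mL of stock for 0.2 mM lanthanum. After 20 minutes of mixing and 60 of settling, I will remove 900 mL, save some, and homogenize what remains.

The evidence behind this recipe is limited, so I will first spike fresh fountain water and compare replicates at 0, 10 and 20 mM. Seeing flocs will not be enough. I need floc copies divided by the total copies in both phases, where 10% means failure and over 60% is my goal. B. cereus should be captured well, but I cannot apply its figure to other species.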